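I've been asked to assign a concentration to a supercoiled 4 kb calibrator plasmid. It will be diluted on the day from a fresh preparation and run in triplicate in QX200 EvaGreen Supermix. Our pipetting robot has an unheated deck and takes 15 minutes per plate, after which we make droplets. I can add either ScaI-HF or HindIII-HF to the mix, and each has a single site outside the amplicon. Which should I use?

Loss of dilute plasmid in storage would be the standard worry, but these dilutions won't be stored.

What I notice is that the options are equivalent only on paper. Both assume that a catalyst will work away from its usual buffer and temperature. Tolerance of such a move can differ from one enzyme to the next, and having the right target says nothing about it.

The map, then, tells me where a cut can occur, but not whether it will occur on our deck. Any plasmid left supercoiled may amplify weakly and fall below my threshold. I would label the calibrator too low and pass that error to everyone who uses it.

I couldn't deduce the winner, since the difference is unexplained. On the limited evidence available, ScaI-HF cuts in this supermix at room temperature, whereas HindIII-HF leaves most plasmid supercoiled and needs 37 °C. I'll take ScaI-HF, but even that can leave some circles, so a gel comes first. I'll put 5.5 U and about 140 ng of plasmid into 22 µL of 1× supermix, and compare 15 minutes on the deck with 15 minutes at 37 °C. Uncut plasmid and a digest in the supplied buffer will mark the two extremes. I'll accept the deck condition only if its 4 kb linear band resembles the digested control.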